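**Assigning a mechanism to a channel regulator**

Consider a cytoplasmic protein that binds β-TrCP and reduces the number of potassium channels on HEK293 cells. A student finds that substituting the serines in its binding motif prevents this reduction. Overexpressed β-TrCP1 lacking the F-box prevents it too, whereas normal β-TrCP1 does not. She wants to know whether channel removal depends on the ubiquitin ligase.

Breaking a docking site and covering it can each shut out any partner, so all three results establish only that the site matters.

She should compare normal and substituted regulator in cells genetically lacking both β-TrCP paralogs, with and without receptor add-back, normalizing to matching regulator-free cells. Dependence is shown when knockout makes the two forms equivalent and add-back separates them again.

Knockdown is weaker evidence: tetherin antagonism by HIV-1 Vpu can withstand siRNA yet lose almost its entire motif-dependent component after knockout. That example remains disputed, so each cell system needs testing.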